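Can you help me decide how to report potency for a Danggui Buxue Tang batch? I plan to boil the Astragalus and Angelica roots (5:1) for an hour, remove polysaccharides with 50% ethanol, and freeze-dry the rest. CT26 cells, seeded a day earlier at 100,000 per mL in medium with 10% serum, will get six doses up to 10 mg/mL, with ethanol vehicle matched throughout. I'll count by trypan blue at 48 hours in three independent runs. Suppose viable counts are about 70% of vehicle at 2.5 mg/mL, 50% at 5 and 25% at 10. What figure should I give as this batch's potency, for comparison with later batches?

Let's start with what reaches the cells. The ethanol precipitation removes large polysaccharides but leaves sucrose, other small sugars, amino acids and salts, so we should ask whether the extract simply makes the medium hypertonic. If we assume an average mass of 200 to 350 per dissolved particle, 5 mg/mL adds roughly 15 to 25 mOsm/kg, and 10 mg/mL adds 30 to 50. Medium starts near 300, and we would generally need an increase of around 100 or more to halve growth. Osmotic stress might contribute a little at the top dose, but it is unlikely to explain our midpoint.

Next we have the ethanol itself. Freeze-drying removes nearly all of the precipitation solvent, and whatever we use to redissolve the powder is matched across wells. It would distort the comparison only if it appreciably harmed the vehicle cells, which is unlikely at around 0.5% or below.

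Then we have the serum, which can bind some of the less polar constituents and lower their free concentrations. That could make our number differ from a serum-free result, but it is part of the assay's definition and should affect later batches similarly if we keep the serum lot constant.

So we can report an IC50 of about 5 mg/mL, expressed as freeze-dried, polysaccharide-depleted extract, for reduction of viable CT26 cell number relative to vehicle at 48 hours. We should fit all six doses to obtain the final value and confidence interval, and state the seeding density, 10% serum and final ethanol concentration. The figure combines slowed growth and cell death, so we shouldn't call it a lethal concentration. If we also record the yield per gram of root and keep dry, frozen aliquots of this batch, we can run it beside later batches and report their relative potency.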